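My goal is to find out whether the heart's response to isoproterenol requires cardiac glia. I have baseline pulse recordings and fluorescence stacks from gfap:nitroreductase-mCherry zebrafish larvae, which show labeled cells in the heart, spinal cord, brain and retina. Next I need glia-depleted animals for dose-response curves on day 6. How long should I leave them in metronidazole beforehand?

Skip the soak, since damage to central glia could shift your curves too. Inject metronidazole into the caudal vein between days 3 and 5, with vehicle-injected siblings as controls. The heart gets the drug before the body dilutes it, which probably explains how cardiac cells can disappear while retinal signal holds up, even though metronidazole can enter nervous tissue. Use the least drug that clearly lowers cardiac mCherry. This selectivity has had little testing, so measure retinal fluorescence and look at the brain and cord before running your isoproterenol series.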